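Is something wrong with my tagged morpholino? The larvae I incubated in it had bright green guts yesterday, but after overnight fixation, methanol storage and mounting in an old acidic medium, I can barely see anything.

Your morpholino is probably fine. A green tag is usually fluorescein, which loses most of its fluorescence in acid, so the mountant is my first suspect.

1. The acid has quenched the tag. This is largely reversible, so unmount a few larvae, wash them three times for 10 minutes in PBS at about pH 8, and remount in fresh medium at pH 8 to 8.5. If the signal returns, do the same with the rest.
2. The oligo has washed out. Morpholinos are poorly crosslinked by formaldehyde, and anything in the gut lumen is easily lost in methanol and washes. If remounting doesn't help, repeat the incubation and image live, or fix for 1 to 2 hours in fresh 4% PFA and skip the methanol.
3. The tag has bleached. This is plausible only if the samples sat in the light, so keep the next batch in foil.

To check the stock, dilute a little in pH 8 buffer and look at a drop under the microscope.

At about 6 to 8 dpf, expect signal inside the specialised mid-intestinal enterocytes, which can take up enough oligo by pinocytosis for partial knockdown. To distinguish this from oligo in the lumen next time, rinse the larvae and image live by confocal beside untreated siblings, because gut contents autofluoresce. Confirm knockdown separately in those cells, by RT-PCR for a splice blocker or by protein for a translation blocker.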